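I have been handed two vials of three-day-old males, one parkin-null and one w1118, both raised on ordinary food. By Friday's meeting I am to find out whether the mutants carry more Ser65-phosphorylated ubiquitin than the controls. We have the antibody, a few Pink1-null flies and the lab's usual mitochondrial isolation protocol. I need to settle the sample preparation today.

I will skip the isolation and blot whole flies. In parkin nulls, the mark sits on swollen, disrupted mitochondria that probably fractionate differently from healthy ones, so a crude mitochondrial pellet can miss most of the increase. Detergent must reach those membranes before I discard anything. I will bead-beat ten flies in 180 µL of cold RIPA with protease and phosphatase inhibitors, leave them on ice for ten minutes, clear twice at 21,000 × g and load 30 µg. I will normalise to total protein, with the Pink1 nulls identifying nonspecific bands.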